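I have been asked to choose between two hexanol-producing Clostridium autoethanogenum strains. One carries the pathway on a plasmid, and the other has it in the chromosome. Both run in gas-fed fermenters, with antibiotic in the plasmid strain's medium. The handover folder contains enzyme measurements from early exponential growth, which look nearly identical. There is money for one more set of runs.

Calling this a tie would assume that both strains keep the expression they start with. Plasmid expression can fade even under selection, while an integrated pathway may hold or rise. I am tempted to avoid older cultures as messy, but their differences may be exactly what I need to see.

I will therefore spend the money on early stationary phase. First I need density, pH and product curves to locate each plateau. Then I will harvest triplicates as each strain levels off, with gas still flowing and before density drops. I will match pH control and, as far as resistance allows, antibiotic exposure, since either could distort the comparison.

Using peptide standards, I will express each enzyme as nanograms per microgram of soluble protein and total them by operon and pathway. If the earlier runs used the same conditions, late divided by early abundance gives retention, and a value clearly below one means fading. The link to production is correlative and thinly supported, so final titers get the last word.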